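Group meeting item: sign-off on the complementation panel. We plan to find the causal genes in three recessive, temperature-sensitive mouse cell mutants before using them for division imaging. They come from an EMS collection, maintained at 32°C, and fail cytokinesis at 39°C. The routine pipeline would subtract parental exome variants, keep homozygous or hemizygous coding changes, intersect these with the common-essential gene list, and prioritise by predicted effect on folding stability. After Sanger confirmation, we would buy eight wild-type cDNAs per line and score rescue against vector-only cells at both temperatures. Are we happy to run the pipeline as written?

The pipeline is looking for the classic temperature-sensitive allele, a missense change in an essential protein that folds when cool and fails when warm. EMS mostly makes point mutations, so exome sequencing and parental subtraction suit the material. Recessiveness makes cDNA rescue sensible too. The zygosity filter could miss two different hits in one gene, although a single hit in an already hemizygous region is an easier route to a recessive mutant, so that is a smaller concern.

What we actually know, however, is that cytokinesis is temperature-sensitive in these cells. We do not know that any mutant protein is. Going from 32°C to 39°C changes membrane properties, cortical mechanics and cytoskeletal turnover, and mammalian cytokinesis has overlapping actin nucleators, crosslinkers and membrane anchors. A cell could lack one entirely, divide adequately at 32°C, and fail only when the remaining machinery has to cope with 39°C. The original screen would have recovered that mutant just as readily.

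Would we find it? Common-essential lists come largely from human cancer lines grown at 37°C, so a gene needed only under heat stress would probably be discarded. A stop or splice mutation might then be missed again by a ranking built around folding stability. Sanger confirmation and vector controls cannot reveal either omission, and we could buy 24 cDNAs without including the right one for a given line. I cannot say that most of these mutants will be of this kind, but across three lines the risk seems substantial and costs little to avoid.

I would not sign off as written. Make essentiality an annotation instead of a filter. Then rank nonsense, frameshift and splice changes alongside destabilising missense changes in any gene with no intact copy, favouring those with plausible roles in division. With that revised shortlist, proceed with confirmation and rescue at both temperatures as planned.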